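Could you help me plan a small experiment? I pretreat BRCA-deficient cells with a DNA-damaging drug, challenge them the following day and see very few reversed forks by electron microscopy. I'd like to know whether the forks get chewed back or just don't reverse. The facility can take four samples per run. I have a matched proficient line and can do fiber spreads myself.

Most people would add mirin, but it also suppresses detectable gaps and may turn repriming forks toward reversal. That possibility, though unproven, makes rescue ambiguous.

Spend your four slots on both lines, challenged with and without pretreatment, all without mirin, and repeat the run. Measure degradation on matching fibers, using challenge-only deficient cells as the positive control. Mirin-sensitive shortening after pretreatment supports degradation. Intact tracts, more internal gaps and reduced reversal in the proficient line, where reversed forks are protected, support reduced formation. Fibers cannot exclude short resection.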